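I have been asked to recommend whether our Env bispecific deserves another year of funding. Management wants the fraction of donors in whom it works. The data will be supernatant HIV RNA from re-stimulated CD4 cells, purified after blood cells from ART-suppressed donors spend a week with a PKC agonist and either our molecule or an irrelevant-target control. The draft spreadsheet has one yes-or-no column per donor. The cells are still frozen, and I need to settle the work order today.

What would a "no" in that column mean? Our molecule might have failed, or the agonist alone might have lowered the second response so much that killing adds nothing visible. The matched control cannot separate these. If half the donors cannot show an effect, the pooled mean log reduction roughly halves, and I could recommend dropping a useful drug. I need the agonist's own effect in every donor, since a pilot in other people will not identify them.

1. I will order four replicated pretreatments: vehicle (V), agonist only (A), agonist plus control bispecific (C), and agonist plus ours (T). Total bispecific concentrations will match, with antiretrovirals throughout.
2. On day seven, we will purify CD4 cells and re-stimulate equal viable numbers from all four arms for three days.
3. I will calculate A/V and flag drops beyond replicate variation, fixing the rule before I see T.
4. I will check that C/A is near one. Otherwise, CD3 engagement may be acting independently of the target.
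5. I will calculate percentage reduction as 100 × (1 − T/C) from replicate medians and apply a rank test. C must sit far enough above the quantification limit to reveal another drop.
6. I will show everyone, pooled and by flag. Flagged donors with null results get "inconclusive" in the spreadsheet, and I will request extra donors to allow for them.

If cells run short, I will give up A and keep V. C/V approximates the agonist's effect provided the control does little, although sharing C between ratios lets noise exaggerate group differences.

My recommendation must admit that the evidence for masking is slim and its mechanism unsettled. A flag is not known to predict non-response, so nobody gets excluded. Lower RNA also does not prove cell death, and proviruses first activated at re-stimulation can obscure real killing.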